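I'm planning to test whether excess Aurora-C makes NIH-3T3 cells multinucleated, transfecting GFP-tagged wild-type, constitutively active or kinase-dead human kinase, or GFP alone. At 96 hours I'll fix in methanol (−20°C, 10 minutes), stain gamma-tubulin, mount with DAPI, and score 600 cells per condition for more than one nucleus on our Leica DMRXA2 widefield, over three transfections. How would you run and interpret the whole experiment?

If wild-type and active Aurora-C give more multinucleated cells than GFP alone, the obvious reading is that excess kinase disrupts division. A kinase-dead result near baseline would indicate that activity is required, while an increase would suggest interference with Aurora-B or its partners. Keep cultures subconfluent, score about 200 GFP-positive cells per condition per transfection on coded slides, and compare percentages using the three transfections as replicates. Extra gamma-tubulin foci in multinucleated cells would support failed cytokinesis.

Could one lobed nucleus be counted as two? To create a false result, the kinase would have to produce many nuclei so deeply divided that their connections were invisible. NIH-3T3 cells are flat, with normally oval nuclei, and focusing through the DAPI signal on a widefield usually shows whether lobes are joined. Count only fully separate nuclei within one cell outline, and the few ambiguous cases will not manufacture a severalfold difference.

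The straightforward reading holds: a consistent rise over GFP alone means that excess Aurora-C causes multinucleation.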